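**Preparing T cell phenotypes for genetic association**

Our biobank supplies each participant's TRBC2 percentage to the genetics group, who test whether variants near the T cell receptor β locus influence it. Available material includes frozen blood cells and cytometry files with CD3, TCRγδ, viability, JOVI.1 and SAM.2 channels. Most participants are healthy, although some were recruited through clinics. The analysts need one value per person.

1. **Validate before exporting.** Plot TRBC1 against TRBC2 for live, single CD3+TCRγδ− lymphocytes from several healthy participants. Require distinct clusters, roughly 1–2% double positives and about 3% or fewer double negatives. Reports on these reagents conflict, so local performance decides.
2. **Replace a failing antibody.** Try JX1.1 or KFNM with JOVI.1, revalidate and restain. SAM.2 may miss few TRBC2+ cells in one person and a third in another, which could obscure or distort a genetic effect.
3. **Export 100 × TRBC2+ cells / all αβ T cells.** Restricting the denominator to single positives does not cure an undercount, because the discarded cells are mostly TRBC2+.
4. **Infer only when a validated stain is unavailable.** For healthy, unstimulated cells with two clean TRBC1 peaks, gate at the valley and export the TRBC1-negative percentage. Mark it as inferred, since missed TRBC1+ cells inflate it.
5. **Require both stains for clinic recruits.** Malignant cells may display neither chain, and TRBC1 alone can produce false dim populations even in patients without T cell cancer.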